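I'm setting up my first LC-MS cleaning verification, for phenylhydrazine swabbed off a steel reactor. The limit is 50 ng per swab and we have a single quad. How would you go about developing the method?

I would derivatise the phenylhydrazine as you extract the swab, then measure the hydrazone by selected ion monitoring. Free phenylhydrazine oxidises readily, retains poorly on C18 and appears in a noisy region at m/z 109. A good first choice is 4-dimethylaminobenzaldehyde, whose hydrazone should ionise well at m/z 240.

These are reasonable starting conditions:

- Prepare standards fresh from the hydrochloride, multiplying its weight by 0.748 for free base. Handle it in a hood, as it is toxic and a potential carcinogen.
- Wipe a defined area, usually 25 to 100 square centimetres, in two directions with a polyester swab dampened with 50% methanol containing 0.1% formic acid.
- Put the swab straight into an amber vial with 2 mL of that solvent containing 0.2 mg/mL reagent. Your limit becomes 25 ng/mL. Compare 15, 30 and 60 minutes at 40 °C to find where the response levels off.
- Inject 5 µL onto a 50 × 2.1 mm C18 at 0.3 mL/min, running 20 to 90% acetonitrile with 0.1% formic acid over eight minutes. Divert the excess reagent to waste.
- Scan a strong standard in positive electrospray before fixing the ion and cone voltage, since oxidation in the source can also give 239 or 238.
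- Calibrate from 5 to 100 ng per swab, aiming to quantify 15 ng or less.

Test recovery early, as it is the likeliest difficulty. Spike matching steel coupons at 25, 50 and 75 ng in triplicate, dry and swab them, aiming for at least 70%. Run directly spiked swabs alongside. Low results from both suggest poor extraction or ion suppression, while low coupons alone suggest oxidation, evaporation or poor pickup. In that case, try wetting the swab with reagent, and rinse the surface afterwards.

Then validate precision, extract stability and specificity against blank swabs, detergent and product. Keep acetone away from everything, including the reactor's final rinse, because it consumes phenylhydrazine and can give a false pass.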